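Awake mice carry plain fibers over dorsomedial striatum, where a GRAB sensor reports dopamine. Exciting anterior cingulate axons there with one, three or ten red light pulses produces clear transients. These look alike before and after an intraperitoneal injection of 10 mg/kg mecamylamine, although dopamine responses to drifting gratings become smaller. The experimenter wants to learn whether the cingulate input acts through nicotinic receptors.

**1. What do the unchanged transients establish?**

They leave the question open. Systemic mecamylamine can miss the nicotinic component of optogenetically driven release even while it weakens visual responses. Intense artificial drive might overcome a partial block, but that explanation is untested. Side effects restrict larger doses, and lowering the light power is no assured remedy.

**2. Which experiment should come next?**

Put the antagonist where the axons are stimulated. Prepare mice with optofluid cannulas, which carry light and fluid to one spot. Stimulate every 30 seconds for about 7.5 minutes, pump in 0.6 µL of 2 µg/µL mecamylamine at 0.06 µL/min, and repeat the stimulation. Give each mouse saline on a separate, counterbalanced day.

**3. How should the outcome be judged?**

Express each post-infusion peak as a percentage of baseline, and compare treatments within mice for each pulse count. A drop beyond that with saline supports dependence, even if nearly half the signal persists. Specificity remains uncertain because concentrated mecamylamine can block NMDA receptors, so check that evoked cholinergic interneuron calcium signals survive.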